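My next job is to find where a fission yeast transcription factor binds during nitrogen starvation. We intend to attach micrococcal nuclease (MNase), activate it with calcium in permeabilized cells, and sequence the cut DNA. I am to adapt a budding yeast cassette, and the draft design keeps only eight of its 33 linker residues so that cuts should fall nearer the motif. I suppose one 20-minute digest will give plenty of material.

A rushed map could count nonspecific late cuts as targets, or report no binding when the fusion simply cannot cut. With budding yeast general regulatory factors, the eight-residue linker gives no tighter pattern and, in bench experience, sometimes gives no cleavage. Their sites are best called at about 30 seconds. My organism is different, so these are reasons to check both linker and timing.

Nothing here requires a short linker, so I'll start with the full one, including 3×FLAG. I'll run that strain beside free nuclear MNase in 2 mM calcium at 30°C, sampling before calcium and from about 30 seconds to 20 minutes. An agarose gel will show digestion, and a blot will show whether the fusion is intact.

After sequencing, I'll scale each sample by genome size over mapped fragments, subtract the control, and look for the earliest reproducible, motif-rich peaks. Latecomers with poor motifs will need separate evidence.

I'm restoring the 33 residues to the design and letting the time course set the digest length.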